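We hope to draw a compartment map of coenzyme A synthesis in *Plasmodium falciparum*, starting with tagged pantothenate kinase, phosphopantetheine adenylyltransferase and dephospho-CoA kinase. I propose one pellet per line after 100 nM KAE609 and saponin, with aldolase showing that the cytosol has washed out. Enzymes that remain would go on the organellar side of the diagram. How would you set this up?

Make three pellets per line, using 0, 100 nM and 1 µM KAE609 for 2 h. Your single dose can remove aldolase without fully removing another cytosolic enzyme. In the known case, 1 µM finishes the release and leaves strong mitochondrial and apicoplast signals. Misreading such a remnant would put a step in the wrong compartment and imply metabolite transport that need not exist.

For each pellet, take 1 × 10^7 cells infected with synchronized trophozoites, roughly 30–34 h old, in normal-sodium medium. Follow the drug with 0.05% saponin and two PBS washes, using a lot shown to release aldolase only after drug. Probe for the tag, aldolase and EXP2, which should remain throughout. Should aldolase survive, look for rings or poor saponin before going higher.

Load dilutions of the untreated pellet too. If aldolase fades before the tag does, improve its detection before believing an empty lane.

Draw enzymes that vanish at 1 µM on the cytosolic side, and place those that remain only after imaging them with organelle markers.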